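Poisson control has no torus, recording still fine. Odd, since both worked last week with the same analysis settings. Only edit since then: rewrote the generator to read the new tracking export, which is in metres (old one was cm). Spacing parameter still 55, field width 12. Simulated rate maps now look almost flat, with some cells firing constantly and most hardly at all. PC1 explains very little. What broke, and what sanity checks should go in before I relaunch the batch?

You almost certainly have a unit mismatch. Positions are now in metres while spacing and width are still in centimetres, so the generator is making fields 12 m wide and 55 m apart. The whole arena occupies a tiny patch of one grid period. Cells with a field on that patch fire constantly, the rest barely fire, and the remaining variation is mostly Poisson noise, which explains the weak PC1.

Multiply the positions by 100 once, in the loader. Changing spacing to 0.55 and width to 0.12 also works, but converting on load keeps any other centimetre settings valid, such as the speed threshold and spatial bin size. Check that the recording pipeline won't end up converted twice if it shares that loader.

Before relaunching, assert that the position range matches the known arena size and that arena width divided by spacing is plausible, roughly 2 to 4 for a 1 to 2 m box. Check that median running speed is around 5 to 30 cm/s and that the speed filter keeps about the same fraction of samples as last week. Since the export is new, confirm its timestamp units, frame rate and handling of missing frames too.

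Then simulate one session. The rate maps should be hexagonal, the autocorrelogram spacing should come back near 55 cm, and mean rates should be broadly similar across cells. The first six or so PCs should stand above the rest, and the barcode should show two long H1 bars and one H2 bar.

The best final check is to run the same session through the old and new exports with the same seed. The underlying rates should agree closely, and if they don't, compare the two position traces for a shifted origin or flipped axis. Keep that as a regression test, and clear any cached simulations or shuffle thresholds generated since the edit.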